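How much can you remove from a molecule before it stops telling the truth? Immunologists often trim a peptide towards the core that is displayed to T cells. Leaving just two residues ahead of that core, instead of four, can weaken the response, possibly because the outer residues steady the peptide in its holder. Parts outside an obvious binding site can still support it.

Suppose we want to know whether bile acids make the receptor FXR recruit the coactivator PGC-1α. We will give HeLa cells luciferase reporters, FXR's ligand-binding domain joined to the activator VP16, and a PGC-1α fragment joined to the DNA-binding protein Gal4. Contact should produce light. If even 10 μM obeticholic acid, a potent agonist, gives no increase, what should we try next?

This assay has also been pared to its apparent essentials, and lost support can make true partners look indifferent. FXR and PGC-1α are the core, while the neglected flank is RXR, FXR's regular partner, which these cells probably make too sparingly. A flat signal could therefore conceal real recruitment.

Here the repair takes a separate protein instead of a longer fragment. Cotransfect unfused RXRα, even though Gal4 already grips the DNA, because a potent agonist cannot be trusted to replace it. Start near 5 ng of plasmid per well of a 96-well plate, alongside 5 ng of each fusion. Titrate from zero at constant total DNA, testing vehicle and strong and weak agonists, and keep the smallest dose that gives a clear, repeatable response.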